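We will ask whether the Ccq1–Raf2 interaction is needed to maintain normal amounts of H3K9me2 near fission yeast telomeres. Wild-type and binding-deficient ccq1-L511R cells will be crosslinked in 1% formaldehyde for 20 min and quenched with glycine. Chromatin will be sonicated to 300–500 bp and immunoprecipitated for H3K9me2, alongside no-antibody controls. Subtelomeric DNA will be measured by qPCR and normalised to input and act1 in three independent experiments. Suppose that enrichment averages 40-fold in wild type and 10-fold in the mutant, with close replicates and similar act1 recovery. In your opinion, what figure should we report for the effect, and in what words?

Let's start with the ratio: 10 divided by 40 leaves 25% of the wild-type signal. We then ask what else differs between the strains and whether our normalisation removes it.

Ccq1 helps maintain telomeres, so a mutant could have a different number of subtelomeric repeats. However, we divide each precipitate by its own input, which cancels copy number. Similar act1 recovery tells us that the reference is not driving the difference. Background does not cancel exactly, but if we treat the act1 level as pure background, we get 9 divided by 39, or 23%, which hardly moves the answer.

Input does not correct for nucleosome occupancy, and neither does act1, since it lies elsewhere. Weakened heterochromatin could well hold fewer nucleosomes. To explain the whole drop, though, the mutant would have to lose three quarters of them across fragments spanning two or three nucleosomes. A modest loss is more plausible. If occupancy fell by an illustrative 25%, methylation per remaining histone would still be down threefold. Even a larger loss would leave less H3K9me2 on that DNA, which is the quantity we asked about. We would need a parallel total H3 ChIP to make a claim per histone.

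We should report a fourfold reduction, or about 75%, with an interval calculated from the three experiments. We could write: "H3K9me2 enrichment at the subtelomeric sites tested, normalised to input and act1, fell from 40-fold in wild type to 10-fold in ccq1-L511R, about 25% of the wild-type level. This supports a requirement for the Ccq1–Raf2 interaction in maintaining normal subtelomeric H3K9me2." We should say reduced rather than abolished, because substantial enrichment remains.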